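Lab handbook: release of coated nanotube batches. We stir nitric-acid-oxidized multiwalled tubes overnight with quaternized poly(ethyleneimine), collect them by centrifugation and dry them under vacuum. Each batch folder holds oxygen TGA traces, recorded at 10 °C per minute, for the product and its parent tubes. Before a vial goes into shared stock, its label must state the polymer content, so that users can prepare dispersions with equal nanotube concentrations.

Reading polymer content from blank-corrected TGA loss can overstate it two- to threefold, since coated tubes seemingly burn while bare ones remain stable.

1. Wash and dry thoroughly, because stray nitrogen would count as coating.
2. Submit the product, parent tubes and identical quaternized polymer for CHN analysis, because quaternization changes nitrogen content.
3. Label the vial with polymer wt% = 100 × (N_product − N_parent)/(N_polymer − N_parent), using nitrogen mass percentages, which early burning cannot distort.
4. Compare each batch with its trace, because the evidence is limited and no standard correction applies.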